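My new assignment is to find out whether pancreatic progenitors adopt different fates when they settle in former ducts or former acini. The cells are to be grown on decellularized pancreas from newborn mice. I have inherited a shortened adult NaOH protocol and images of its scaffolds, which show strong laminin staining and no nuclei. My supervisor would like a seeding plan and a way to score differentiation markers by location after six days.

Scoring by location requires recognizable ducts and acini, and strong staining does not establish that they survived. Newborn matrix collapses during even mild NaOH extraction while keeping its laminin. I could end up concluding that location is irrelevant because my preparation had erased it.

So I will first remake the scaffolds, crosslinking each fresh organ while its cells still support it. That means 5 minutes of shaking at room temperature in newly dissolved 5 mM EDC hydrochloride, a carbodiimide, in 0.1 M MES, pH 4.7. Rinsing, acetone, NaOH, DNase and washing follow. Before seeding, I want open compartments, continuous laminin and collagen IV, and no nuclei, cytoplasm or E-cadherin, judged beside native tissue and scaffolds without EDC.

Next I must check entry. Embryonic stem cells survive six days on such scaffolds, but cells placed on top mostly stay outside, reaching only large interlobular spaces. Duct injection or flow might help. Progenitor differentiation and stiffness changes are untested, so I will run a pilot and section it before committing to any fate comparison.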